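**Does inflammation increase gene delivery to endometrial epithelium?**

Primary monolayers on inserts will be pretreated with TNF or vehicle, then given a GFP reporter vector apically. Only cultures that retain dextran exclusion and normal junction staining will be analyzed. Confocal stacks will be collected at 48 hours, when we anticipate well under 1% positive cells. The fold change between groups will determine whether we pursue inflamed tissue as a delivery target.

The natural first analysis compares green counts in the uppermost layer. However, unpolarized cells can lie over an intact barrier, and TNF might simply change their number.

We will instead classify each positive in XZ and YZ as integrated, sharing its neighbors' junctional belt, or overlying. Fold change will compare integrated positives per integrated cell between groups, with overlying counts shown separately.

TNF may also promote shedding of transduced cells, hiding real entry. Both groups will therefore include vector-free inserts, earlier imaging and apical wash collection before any overlying positive is labeled spurious.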